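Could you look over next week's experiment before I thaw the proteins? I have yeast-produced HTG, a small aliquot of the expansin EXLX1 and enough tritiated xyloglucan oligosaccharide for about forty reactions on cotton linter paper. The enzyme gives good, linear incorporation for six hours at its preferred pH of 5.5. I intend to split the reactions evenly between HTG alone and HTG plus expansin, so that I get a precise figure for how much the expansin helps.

Your counts arise when HTG grafts accessible cellulose onto the labelled acceptor, and expansin's contribution depends on pH. It tends to be largest near 4.5, moderate at 6–6.8 and negligible at HTG's optimum, so forty reactions at 5.5 could miss it.

Spread them across pH 4.5, 5.5, 6.0 and 6.8, verified in mock mixtures. Give each value four reactions with expansin, four without and two inactivated-enzyme blanks. Keep incorporation linear, subtract blanks, and report each rate ratio and difference. Keep all four values, because this pattern is only thinly documented.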